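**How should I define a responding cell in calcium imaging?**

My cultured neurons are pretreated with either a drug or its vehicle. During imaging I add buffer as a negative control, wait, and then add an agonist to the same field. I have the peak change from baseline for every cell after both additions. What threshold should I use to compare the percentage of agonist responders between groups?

**Best answer:** Use `min(buffer mean + 3*SD, C)` for each well. Choose C once, before comparing groups, so that it sits above the noise in pooled untreated buffer data and beneath unmistakable agonist signals.

The cap matters because some drugs make neurons react to the addition itself. Your negative control then holds real signals, and an uncapped threshold rises enough to discard agonist responders, masking or even reversing sensitization.

Also give the fraction of cells whose buffer response passes C. That reveals mechanical sensitivity, which the inflated threshold would conceal too.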